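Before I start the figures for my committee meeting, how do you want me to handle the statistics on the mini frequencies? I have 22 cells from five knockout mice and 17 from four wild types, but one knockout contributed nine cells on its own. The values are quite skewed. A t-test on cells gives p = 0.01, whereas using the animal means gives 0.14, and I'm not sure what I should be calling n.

Treat the mouse as the experimental unit, so n is five knockouts and four wild types. The p = 0.01 overstates the evidence because cells from one mouse aren't independent.

- For the main analysis, log-transform the frequencies to handle the skew and fit a mixed model, which stops the nine-cell mouse counting as nine animals. In R with lmerTest, use lmer(log(freq) ~ genotype + (1|mouse)), with Kenward-Roger degrees of freedom. Report the fold change and its 95% confidence interval.
- If the model estimates zero variance between mice, or you want something simpler, average the log values within each mouse and run Welch's t-test.
- Keep all nine cells, but rerun without that mouse as a sensitivity check. Look at whether its age, access resistance or recording noise was unusual.
- Plot cells as small dots coloured by mouse on a log axis, with each animal's geometric mean overlaid. Give both cell and mouse counts in the legend.

If the interval includes no change, tell the committee that the result is suggestive but unresolved, which is fine at this stage. Bring a plan for the next cohort, sized in advance from the variation between animals, with three to five cells each, analysed blind. More mice will help much more than more cells.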